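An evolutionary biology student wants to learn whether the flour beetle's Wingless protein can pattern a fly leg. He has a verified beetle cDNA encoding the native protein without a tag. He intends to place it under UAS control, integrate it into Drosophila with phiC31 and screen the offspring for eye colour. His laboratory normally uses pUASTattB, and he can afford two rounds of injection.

Question 1. Why might both rounds produce nothing?

The vector's hsp70 promoter has some activity without Gal4. This probably explains why untagged fly Wg, Wnt2, Wnt4, Wnt6 and Wnt10 can kill injected animals. If the beetle protein does likewise, a second round may fail even with colder rearing or less DNA.

Question 2. What should he build for the first round?

He should use an attB UAS backbone with gypsy insulators at both ends of the expression cassette, a design that can yield fly Wnt lines at ZH-86Fb. Any comparison constructs need that same backbone and site, because insulators can affect expression levels.

Question 3. How can he tell whether the choice is working?

He has to check directly, because applying this to a beetle protein is an extrapolation, and laboratories report mixed outcomes even for fly Wg. He should inject roughly 200 to 300 embryos beside a harmless control and follow both through to fertile adults and founders. Normal survival justifies further injections. Excess larval or pupal death calls for redesign.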